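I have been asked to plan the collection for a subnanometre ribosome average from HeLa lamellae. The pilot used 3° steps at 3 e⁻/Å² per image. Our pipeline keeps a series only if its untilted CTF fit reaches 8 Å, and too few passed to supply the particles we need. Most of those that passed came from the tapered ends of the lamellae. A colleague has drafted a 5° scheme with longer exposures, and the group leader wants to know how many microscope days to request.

The passing series cluster at the tapered ends, where the lamellae are thinnest, although every position had the same exposure. That points to thickness, perhaps acting through the spread of defocus across the slab.

I therefore cannot budget on the 5° scheme rescuing our yield. Within roughly 1–9 e⁻/Å², heavier exposures improve CTF confidence but leave untilted fit resolution about the same, and resolution is what our filter tests. We would probably reject just as many series, and the coarser sampling would make ribosomes harder to pick. I will stay at 3°.

First I will measure every pilot tomogram's thickness and plot it against the fit limit of the view square to the lamella. The thickness at which most series reach 8 Å becomes the milling target, with 180 nm as a provisional ceiling until then.

Using only pilot areas that meet the target, I can calculate days as particles needed divided by the product of series per day, pass fraction and particles per passing series. Thinner volumes hold fewer ribosomes, so that restriction matters. As the forecast relies on a correlation, I will check it on one thinner batch before we book the rest.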